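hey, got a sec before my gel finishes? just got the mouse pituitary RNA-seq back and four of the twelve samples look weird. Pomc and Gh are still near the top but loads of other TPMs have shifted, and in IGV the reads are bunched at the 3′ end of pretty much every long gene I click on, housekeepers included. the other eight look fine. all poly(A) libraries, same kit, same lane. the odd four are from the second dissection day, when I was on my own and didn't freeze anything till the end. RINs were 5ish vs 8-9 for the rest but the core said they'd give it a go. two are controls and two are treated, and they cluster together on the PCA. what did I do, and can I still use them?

The RNA almost certainly degraded while those pituitaries waited to be frozen. Poly(A) selection keeps only the tail end of a broken transcript, so you get 3′ pileups and long genes lose TPM. Pomc and Gh are short and hugely abundant, so they stay on top.

You can probably still use them, since you have two in each group. Run DESeq2 on counts with dissection day in the design (~ day + treatment), and leave RIN out because it tells the model much the same thing. Don't compare raw TPMs across days.

Then repeat the analysis with just the good eight and plot the two sets of fold changes against each other. If they agree, keep all twelve and report the batch. If they don't, or the differences track transcript length, use the eight as your main result. RSeQC gene body coverage will show whether one sample is much worse, and recounting only the last 500 or so bases of each transcript in all twelve can reduce the bias. Be wary of stress-response genes, and leave the four out of any splicing analysis.

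Next time, put labelled tubes on dry ice before you start and freeze each gland as it comes out, or drop it straight into RNAlater when you're working alone.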